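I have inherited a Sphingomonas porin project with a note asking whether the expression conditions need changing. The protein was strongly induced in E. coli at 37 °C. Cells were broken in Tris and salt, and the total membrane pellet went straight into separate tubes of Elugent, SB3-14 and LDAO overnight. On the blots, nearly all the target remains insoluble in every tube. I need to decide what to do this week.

Most people would suspect misfolding and try gentler expression first. Is there any reason for me to hesitate? There would be if the membranes had been washed with sarkosyl, which can leave a porin insoluble in otherwise effective detergents. I would then repeat the extraction on untreated material. But these membranes went directly from plain buffer into the test detergents, so no pretreatment can be responsible. Aggregation during expression is the sensible working explanation. I will lower the temperature and inducer concentration, repeat the extraction, and consider refolding if recovery stays poor.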